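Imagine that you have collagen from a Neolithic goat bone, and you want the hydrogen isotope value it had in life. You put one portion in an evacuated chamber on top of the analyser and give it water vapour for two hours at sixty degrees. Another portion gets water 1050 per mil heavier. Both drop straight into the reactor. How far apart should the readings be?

Expect about 60 to 65 per mil. Online, under these conditions, only around six percent of the hydrogen exchanges. If you guessed two hundred, you borrowed the familiar 17 to 25 percent, which comes mostly from offline methods and may include re-adsorbed moisture. Even half that guess overshoots.

Laboratories disagree, so check for yourself. Divide your observed gap by the product of the water gap and your stated fractionation factor, and correct the goat's value with that fraction. If you get five to ten percent and your standards behave, carry on.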